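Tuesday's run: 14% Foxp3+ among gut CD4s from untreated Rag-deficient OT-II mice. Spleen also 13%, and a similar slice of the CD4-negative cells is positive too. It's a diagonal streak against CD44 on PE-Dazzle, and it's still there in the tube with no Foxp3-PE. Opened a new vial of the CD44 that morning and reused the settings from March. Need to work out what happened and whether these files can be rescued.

This is almost certainly undercompensated PE-Dazzle signal in your PE channel, and the files can probably be rescued. Untreated Rag-deficient OT-II mice should have essentially no splenic Tregs, and a diagonal that persists without Foxp3-PE can't be Foxp3 staining. PE-Dazzle is a tandem whose residual PE emission varies between lots, so March's matrix probably doesn't fit the new vial. Instrument drift or tandem damage from light or fixation could have added to it.

Make a single-stain control from Tuesday's CD44 vial on splenocytes, put through the same fixation and permeabilisation, with matching unstained cells. Acquire it soon, on the same instrument at Tuesday's voltages, ideally with fresh single stains for the whole panel. Each must be at least as bright as your samples. Calculate a new matrix and apply it to Tuesday's files, since most digital cytometers store the uncompensated values.

For a quick check today, open a copy of the matrix and increase the PE-Dazzle subtraction from PE in your tube without Foxp3. If the streak flattens until CD44-high and CD44-low cells have the same PE median, you have your explanation. Use the control-derived matrix for anything you report.

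After recompensation, set the Foxp3 gate on that same tube, viewed against CD44. The CD4-negative signal should disappear and the splenic CD4 frequency should fall to near zero. Some symmetrical spreading at high CD44 will remain, which compensation can't remove and which may hide dim positives. A distinct population left only in gut CD4s could be real, since food or microbial antigens may induce Tregs there in some Rag-deficient transgenics. That varies between labs and may not apply to OT-II, so check that the cells carry the transgenic receptor and that the signal vanishes without Foxp3-PE.

If different tubes need different corrections, the tandem probably degraded unevenly, and no single matrix will fix that. In that case, keep the unaffected markers and repeat the Foxp3 measurement, replacing the vial if it also leaks heavily on freshly stained, unfixed cells.

Next time, run fresh compensation with the actual vials, keep stained cells cold and dark, and include a wild-type spleen as a true Foxp3 positive. I'd also move CD44 to something like FITC or APC, because such a bright marker on a PE tandem will always cost you Foxp3 resolution.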